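A blue-coloured assay mixture is no guarantee that a dye has found its target. In pooled seawater extracts, negatively charged surfactants hide positively charged ones, probably by pairing with them before the dye can bind. Clean standards suffer no such loss. In general, a sample's other contents can conceal what is being measured.

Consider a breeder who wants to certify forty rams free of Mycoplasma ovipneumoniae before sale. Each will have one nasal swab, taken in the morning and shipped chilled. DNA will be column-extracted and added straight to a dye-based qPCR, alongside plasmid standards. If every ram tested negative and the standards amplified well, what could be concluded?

Here too, a mixture is judged against something pure, so suppression would affect only the samples. The mycoplasma DNA corresponds to the hidden surfactant, and material from the nose to its masking companions. Infected rams could therefore be sold as clean.

Column-extracted nasal swabs can inhibit qPCR so strongly that a 1:10 dilution finds several times more positives. Run every extract both ways, accepting either well if its melt peak is correct. Even then, nasal testing can miss most carriers, so it cannot support the certificate. Resample with nasopharyngeal swabs, which give more target, less background DNA and less inhibition, and test those at both strengths.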